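## Buried titin cysteines resist peroxide

In a folded, bacterially expressed fragment of titin immunoglobulin domains, I65–I70, buried cysteines form few disulfides with peroxide alone. Relying on this usual treatment can cost three days and leave you pulling largely reduced protein in force spectroscopy. Two weeks of cold storage does not help.

The fold may keep peroxide out, or the hydrophobic core may keep the thiols unreactive. Neither explanation is established. Either way, adding copper and warming improves the yield, although their separate contributions are unclear.

## Oxidize with copper and peroxide

1. Start with affinity-purified protein. As a standard precaution, leave out reductants and chelators such as EDTA.
2. Add 1 mM CuCl₂ and 0.3% hydrogen peroxide, and incubate overnight at room temperature. Expect most, but not all, I65–I70 domains to form disulfides. Domain I69 oxidizes more readily, so incubate its constructs at 4 °C, where conversion is almost complete.
3. If you need free terminal cysteines for gold attachment, a workable treatment is 20 mM TCEP for 30–60 minutes on ice. The I69 disulfide survives, but some buried bonds in other domains may be lost.
4. Remove the reagents by size exclusion. Copper with peroxide can damage proteins, so check intact mass and aggregation.

## Test whether another protein needs copper

Compare untreated, peroxide-only and copper-plus-peroxide aliquots after overnight incubation at one temperature and identical cleanup. Count the fraction of unfolding steps that are shortened, pulling hard and long enough to unfold reduced domains too (about 170 pN for these titin constructs). Exclude delayed steps from disulfide rearrangement. If untreated or peroxide-only protein is sufficiently oxidized, skip copper. Otherwise, keep copper if it helps. If both treatments fail, try warmer incubation and milder TCEP treatment. This comparison shows which treatment works, but not why.

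For reference, I69 gives steps of about 26 nm when reduced and 6 nm when oxidized, with delayed rearrangement steps near 4 and 17 nm.

## Choose by cysteine exposure

The recipe works for rabbit I65–I70 and I69 constructs, but its reach to other proteins is not established. It yields no detectable bond between strands F and G, and the pairings may differ from those in muscle. Burial does not always prevent oxidation, since I69 can form its bond spontaneously in samples prepared for crystallography.

If you want these constructs reduced, use them fresh from standard purification. If your bond is already present, skip oxidation. For exposed cysteine pairs, use peroxide alone and omit TCEP, which would remove the bond. For buried pairs in these titin constructs, use copper with peroxide from the start, and for other proteins, let the aliquot comparison decide.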